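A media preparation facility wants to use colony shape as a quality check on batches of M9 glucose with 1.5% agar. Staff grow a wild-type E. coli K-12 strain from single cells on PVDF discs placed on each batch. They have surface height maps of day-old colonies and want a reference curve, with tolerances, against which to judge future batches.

Write a colony's height at radius r and angle θ as

h(r, θ) = m(r) + c(r) + a(r, θ).

Here m is the batch's typical profile, c is that colony's departure from it, and a is the directional part, defined to average to zero around a circle. Angular averaging leaves m + c. If that curve has standard deviation s across n independent colonies, its mean has standard error s/√n. Doubling the scatter therefore costs four times as many colonies.

An avoidable source of both c and a is flagellar movement. Stiff agar seems to exclude it, but the bacteria rest on the disc and remain able to move there. Each colony spreads unevenly in its own way. Averaging makes its curve look smooth, yet leaves tolerances wide enough to hide a subtly different batch. The remedy must therefore come before imaging.

1. Adopt a ΔfliC derivative, which lacks flagellin, as the reference organism. It forms reproducible colonies with axial symmetry. Retain the phase-variable genes *flu* and *fimA*, whose removal is unnecessary and might alter m.
2. Grow it for five hours in LB. Dilute about 1:5,000 into M9 with 0.5% glucose and shake at 37°C for 16–22 hours, back-diluting to stay below OD600 0.6.
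3. Filter onto sterile 0.45 µm PVDF at a dilution that gives isolated single cells under the microscope.
4. Immediately place the discs, cells upward, on 8 mL of test agar per 35 mm dish, and incubate at 37°C.
5. At 24 hours, verify round outlines and agreement between directions, with the original strain alongside.
6. Average over θ, then set tolerances for height, diameter and slope from independent runs on acceptable batches.

The reduction in s has not been quantified, so estimate it locally. Repeat the symmetry check whenever the membrane type or recipe changes.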